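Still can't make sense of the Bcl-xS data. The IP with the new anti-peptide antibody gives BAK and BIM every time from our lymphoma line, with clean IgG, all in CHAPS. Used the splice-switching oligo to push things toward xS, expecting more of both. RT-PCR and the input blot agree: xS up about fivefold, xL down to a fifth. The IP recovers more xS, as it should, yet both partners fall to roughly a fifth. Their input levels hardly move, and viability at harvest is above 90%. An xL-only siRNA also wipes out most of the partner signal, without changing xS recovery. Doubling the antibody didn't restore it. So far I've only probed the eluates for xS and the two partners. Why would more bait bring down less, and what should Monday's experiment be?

Your antibody is probably also pulling down Bcl-xL, and BAK and BIM are riding on that. Both partners track xL through the oligo and the siRNA, and xS lacks the BH1 and BH2 regions needed for their binding groove. Even a junction peptide shares sequence with xL on either side.

On Monday, blot any leftover eluates with an xL-specific antibody, using a conformation-specific secondary to avoid light chain. Then repeat the IP from control, oligo and siRNA cells. Expect xL to fall in step with the partners.

That alone won't exclude xS binding xL, so also IP from cells expressing only xL, or use recombinant xL. Recovery without xS proves cross-reactivity. If there is none, test for bridging by pulling down tagged xS with and without xL knockdown.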